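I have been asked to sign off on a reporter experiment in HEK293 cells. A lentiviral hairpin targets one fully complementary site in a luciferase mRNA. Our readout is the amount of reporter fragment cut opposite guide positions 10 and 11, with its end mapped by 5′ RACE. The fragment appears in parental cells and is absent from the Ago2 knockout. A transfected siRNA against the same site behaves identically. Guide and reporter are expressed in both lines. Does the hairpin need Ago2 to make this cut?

An expressed hairpin paired with a transfected control makes me pause briefly. That pairing causes trouble when a possibly seed-driven phenotype survives Ago2 loss and someone declares it independent of RNAi. Other Argonautes can repress through seeds, and expressed shRNAs may stay active where transfected siRNAs fail. Reports from different labs are mixed, so for that claim I would check whether a similarly expressed seed-acting control was rescued.

Here, though, we measure the cut itself, at the position expected for slicing of a fully paired target. Seed repression by the remaining Argonautes would not generate that end. The fragment also disappears, so I have no surviving effect to explain. The ordinary knockout comparison answers the question.

I will confirm Ago2 loss on the blot, check RNA quality and input, and compare fragment abundance across replicates against the nontargeting samples for each genotype. If those routine checks hold, I will report that hairpin-directed cleavage requires Ago2. I need no extra hairpins or knockouts.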